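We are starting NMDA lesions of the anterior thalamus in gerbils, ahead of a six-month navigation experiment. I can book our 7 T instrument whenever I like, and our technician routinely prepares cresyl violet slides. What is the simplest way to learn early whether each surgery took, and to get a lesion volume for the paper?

Take T2-weighted scans one hour after infusion. Successful lesions should then show their largest bright patch, while failures and vehicle controls show almost nothing. Use this only for screening, because it inflates volume about fivefold, and unevenly across animals.

For the paper, stain for NeuN and multiply summed neuron-free areas by the distance between sampled sections. Cresyl violet also shows glia, so low-power tracing misses about half the damage, and more by six months.

Experience elsewhere is mixed, so check your first gerbils' scans against histology before excluding any.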